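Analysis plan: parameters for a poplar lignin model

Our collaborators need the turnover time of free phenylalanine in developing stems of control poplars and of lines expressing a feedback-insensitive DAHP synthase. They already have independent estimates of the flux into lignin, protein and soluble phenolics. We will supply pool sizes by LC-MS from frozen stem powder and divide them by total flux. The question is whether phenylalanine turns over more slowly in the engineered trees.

Turnover time is proportional to pool size, so any inflation of the pool passes straight into the answer. The engineered trees may hold abundant arogenate, and a conventional water partition converts roughly half of it to phenylalanine. That alone could create an apparent slowdown, which a labelled phenylalanine standard would not expose.

**Extraction.** Powder (30–40 mg) will stand on ice for an hour in 400 µL of 2:1 methanol:chloroform containing 25 µM norvaline and 10 µM ¹⁵N-arogenate. The label is made from prephenate and ¹⁵N-aspartate using prephenate aminotransferase. Extracts will be cleared at 20,000 × g for 5 minutes at 4 °C.

**Alkaline partition.** This stage prevents most of the error. For every 175 µL of supernatant, we will add 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. Following a 5-minute vortex and another spin, up to 250 µL of upper phase will be freeze-dried and reconstituted in 100 µL of 80% methanol with 1 mM NaOH.

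**Measurement.** Zwitterionic HILIC will use an acetonitrile/water gradient with 5 mM ammonium acetate and 0.2% acetic acid. Conversion within the instrument makes both compounds appear at m/z 164.071 in negative mode, with matching fragments. A standard's retention time will identify phenylalanine, and the later peak will quantify arogenate.

**Calculation.** The converted fraction f is moles of ¹⁵N-phenylalanine eluting with phenylalanine per mole of label added, adjusted for aliquots and recovery. We expect no more than 0.05. The original arogenate pool, A, will be corrected using ¹⁵N-arogenate recovery. Even a small f matters when A is large, so we will use

turnover time = (measured phenylalanine − f × A) / total flux.

**Uncertainty.** Evidence for severalfold inflation comes from a small amount of Arabidopsis leaf work. Before releasing parameters, we will compare water and alkaline extractions of each poplar genotype.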